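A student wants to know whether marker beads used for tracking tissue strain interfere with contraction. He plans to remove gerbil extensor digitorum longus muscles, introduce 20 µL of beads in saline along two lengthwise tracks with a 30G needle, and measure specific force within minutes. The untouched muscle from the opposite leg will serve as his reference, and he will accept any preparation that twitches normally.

**1. What should he expect if the beads are harmless?**

He should provisionally expect 0.7 times the reference maximal force. In rat EDL, such punctures alone remove about 30%, far more than needle width suggests, while this much saline adds no detectable loss.

**2. Would his twitch check reveal that damage?**

It could easily miss it. He should stimulate at 100–200 Hz.

**3. Which comparisons does he need?**

He should compare beads with identically injected saline. Because the rat estimate is thinly supported and may not fit gerbils, he should also compare needle-only with untouched muscles, matching handling times.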